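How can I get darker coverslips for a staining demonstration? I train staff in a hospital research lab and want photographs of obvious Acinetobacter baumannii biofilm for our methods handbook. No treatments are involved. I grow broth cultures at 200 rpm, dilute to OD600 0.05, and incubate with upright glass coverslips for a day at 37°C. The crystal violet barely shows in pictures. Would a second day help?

Grow your starter without shaking before you try a longer incubation. Stand it at 37°C for roughly 24 hours, then mix, dilute promptly to your usual density, and add the coverslips. Skip any shaken subculture in between. A. baumannii carries its growth history into the wells, so cells from still broth lay down far more biofilm over the next day than shaken cells at an identical OD. How much darker your strain will stain is uncertain, so try three independent starters each way and compare their blank-corrected dye readings before taking the photographs.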